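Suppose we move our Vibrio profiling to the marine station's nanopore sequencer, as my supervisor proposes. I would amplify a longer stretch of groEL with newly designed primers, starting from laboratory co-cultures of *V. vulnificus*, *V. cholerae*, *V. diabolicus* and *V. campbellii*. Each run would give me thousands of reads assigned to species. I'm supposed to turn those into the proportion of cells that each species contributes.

I can't assume that reads will track cells. With the established Vibrio hsp60 primers, cultured *V. vulnificus* and *V. cholerae* each come out at just over double their true share when that share is around 10%. The reason isn't settled, and new primers could behave differently, so borrowing a factor of two would be guessing.

My first run must therefore include replicated standards made from counted cells, both equal and skewed, extracted and amplified just like the co-cultures. If the discrepancy is big enough to matter, I'll compute E = read proportion / cell proportion for each species in the equal standard. Then I'll divide sample read proportions by E, and divide each result by the sum of the results.

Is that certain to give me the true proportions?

No. It is the first thing worth trying, but it requires relative efficiencies to stay constant across compositions. The skewed standards test that, which collecting more reads cannot do.

I'll convert to cells only if their known proportions come back. Until then, I'll hand over read proportions, noting that these two species may be exaggerated.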